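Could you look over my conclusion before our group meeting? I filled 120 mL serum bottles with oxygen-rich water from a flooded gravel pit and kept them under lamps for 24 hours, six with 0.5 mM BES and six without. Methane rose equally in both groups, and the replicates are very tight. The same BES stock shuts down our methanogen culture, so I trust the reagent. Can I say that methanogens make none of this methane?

Not yet, because a working inhibitor can still leave the rate unchanged. In water like yours, BES can itself raise methane production, sometimes many times over, even where methanogen activity is undetectable.

Your control rate minus your BES rate equals eM − S, where M is methanogenic production, e is the fraction blocked, and S is the net production BES adds by other routes. Tight replicates show only that eM and S are similar. Both could be large.

Make direct detection your priority. Repeat the incubation, filtering water at the beginning and end, particularly from untreated bottles, and quantify genes and transcripts for mcrA and methanogen 16S rRNA. If sufficiently sensitive assays find nothing, you can argue for a minor role. Expression plus a drop under BES would support some role without measuring it.

Harvest triplicates at several times that day, check oxygen, and test the slopes for a difference in either direction. Try other dates too, since stimulation varies and cancellation is only an inferred possibility. For the meeting, say that BES had no detectable net effect.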